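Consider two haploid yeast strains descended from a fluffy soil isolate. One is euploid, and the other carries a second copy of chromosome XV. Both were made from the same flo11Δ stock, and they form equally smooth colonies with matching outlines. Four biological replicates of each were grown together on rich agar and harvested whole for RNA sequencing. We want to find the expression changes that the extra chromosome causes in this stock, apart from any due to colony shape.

Begin with what contributes to a gene's measured abundance. After library size is accounted for, write its log2 expression as

y = B + M + F + A + d + error.

Here B is the baseline in a fluffy euploid, M is the effect of smoothness, and F is the effect of losing Flo11 apart from shape. The term d is direct dosage, and A covers the chromosome's other effects.

Trouble arises when flo11Δ is compared with a fluffy parent to estimate M. That contrast gives M + F, and F can be much the larger term, since the deletion alters many genes, including regulators of FLO11 itself. An aneuploid that represses FLO11 can share F. Separating the terms then requires a smooth mutant that preserves FLO11 expression, such as cis3Δ.

Here, however, both strains come from one flo11Δ stock and have the same shape. Their expected values are

y(euploid) = B + M + F

y(disome) = B + M + F + A + d.

Subtraction leaves A + d. Neither M nor F needs estimating, so the ordinary comparison of the two strains is correct.

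1. Count reads per gene and check that the replicates agree.
2. Calculate normalization factors without chromosome XV, so that its added transcripts do not make other genes look repressed.
3. Fit the usual differential expression model for disome against euploid, obtaining log2 fold changes and standard errors.
4. Set d = log2(2/1) = 1 for genes on chromosome XV and d = 0 elsewhere. Subtract d from each log2 fold change to estimate A.
5. Test A against zero, control the false discovery rate, and report effect sizes.

The result describes what the extra chromosome does beyond proportional dosage in cells lacking Flo11. No further morphology control is needed.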